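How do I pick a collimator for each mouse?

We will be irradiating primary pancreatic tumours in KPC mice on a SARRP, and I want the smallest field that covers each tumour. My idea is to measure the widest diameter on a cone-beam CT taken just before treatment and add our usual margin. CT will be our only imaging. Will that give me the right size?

Inject Fenestra LC intravenously the day before the CT, starting at the supplier's dose, and size the field to the entire mass. Without contrast, you cannot reliably tell where the tumour ends. This liver agent collects in KPC pancreatic tumours, leaving them poorly defined at one hour but unevenly bright at 24. Tell the mass from the bright liver and spleen by anatomy, and trace its dull areas too, since measuring only bright patches could leave tumour outside the beam. Choose the smallest collimator that covers that full outline plus your margin.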